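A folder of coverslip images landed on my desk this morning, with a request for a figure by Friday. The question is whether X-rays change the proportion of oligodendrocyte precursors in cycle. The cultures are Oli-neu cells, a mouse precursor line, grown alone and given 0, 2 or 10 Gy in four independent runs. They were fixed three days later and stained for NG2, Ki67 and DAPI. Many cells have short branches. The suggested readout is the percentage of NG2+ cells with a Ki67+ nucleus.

Is there anything else on these coverslips that I could mistake for a precursor? In irradiated brain sections there would be. Dividing microglia can be both branched and NG2+, and I would have to exclude Iba1+ cells before naming the rest. The same worry would cross my mind with a mixed glial culture.

But this is a precursor line grown alone, so there are no microglia to miscount. An Iba1 channel would have nothing to remove, and the suggested readout is appropriate.

I will code the filenames, set thresholds consistently within each run, and use DAPI to find intact nuclei. For each coverslip, I will divide NG2+/Ki67+ cells by all NG2+ cells and multiply by 100. Coverslips will be averaged within each dose and run, leaving four independent values per dose. I will compare doses with run as a blocking factor and show the individual values.

The legend will describe the percentage of Oli-neu cells expressing Ki67 on day three. I can start counting today.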